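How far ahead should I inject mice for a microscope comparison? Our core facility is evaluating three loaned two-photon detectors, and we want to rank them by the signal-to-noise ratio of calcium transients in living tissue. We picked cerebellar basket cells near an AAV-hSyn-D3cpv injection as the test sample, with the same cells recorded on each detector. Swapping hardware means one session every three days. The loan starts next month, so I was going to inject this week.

Your transients come from an indicator that the cells keep making after the virus arrives. Under direct synapsin expression, nearby cerebellar interneurons have enough to image by days 3–4. Later their axons bleb, and they die within a few days. Expect them to be usable until roughly day 6, or day 12 with mannitol. Injecting weeks ahead could leave you nothing to record, or make the last detector look worst because the sample was failing.

Tie the injection date to the final session instead.

1. Use this month for a pilot with your own batch and dose. The survival figures have little evidence behind them, and lower titers or more distant cells may last much longer. Take stacks of the same cells every two to three days from day 3, watching for beaded axons, swollen somata and disappearances. Your cutoff is two to three days before the first change.

2. Until you know better, count injection as day 0 and use day 5 as the cutoff, or day 10 with mannitol. The pretreatment is 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before virus, and it belongs in both the pilot and your animal protocol.

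3. Work out the latest first session as cutoff − (sessions − 1) × spacing. Yours is 10 − 2 × 3 = day 4, so you need mannitol and must inject four days before the first test. Days 4, 7 and 10 leave no room for a delayed delivery. Faster swaps would help.

4. Do handling and rig familiarization before surgery. Allow about three days of recovery, then map cells if the mouse is well. Longer head-fixation training needs an earlier headplate surgery.

5. Vary detector order between separately timed groups of mice, so that no detector always gets the oldest preparation.

6. Collect stacks at each session and about three days after the last, and flag recordings made just before damage. Look at fresh fields too, because damage there argues against photodamage. A normal resting ratio is no guarantee of health.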